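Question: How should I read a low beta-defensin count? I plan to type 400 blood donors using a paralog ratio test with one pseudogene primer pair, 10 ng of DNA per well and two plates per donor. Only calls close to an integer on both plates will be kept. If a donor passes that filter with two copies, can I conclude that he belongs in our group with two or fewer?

Best answer: You would be treating the number of sequences recovered as the number present. When recovery depends on the sequence itself, the same members are lost each time, and extra measurement leaves the deficit untouched. Draft bacterial genomes made from short unpaired reads show this well. They lose many transfer RNA genes because these sit in repeats longer than a read, and deeper sequencing doesn't bring them back.

Your losses would arise differently, from a variant that stops a primer working on one copy, which is especially likely in a pseudogene. A three-copy donor then falls in the middle of the two-copy cluster on both plates. He passes your filter and joins the wrong group.

With one primer pair, the integer means copies that amplified. Head the column "Copies detected by single-locus PRT", and treat this man as "2 detected, 3 not excluded". Before fixing the groups, add two ratio tests with non-overlapping primer sites and different reference loci, preferably in functional genes. Run them on the cleanest calls too. If all agree on two, he belongs in the group. If both new tests say three, investigate the original primer sites instead of averaging.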